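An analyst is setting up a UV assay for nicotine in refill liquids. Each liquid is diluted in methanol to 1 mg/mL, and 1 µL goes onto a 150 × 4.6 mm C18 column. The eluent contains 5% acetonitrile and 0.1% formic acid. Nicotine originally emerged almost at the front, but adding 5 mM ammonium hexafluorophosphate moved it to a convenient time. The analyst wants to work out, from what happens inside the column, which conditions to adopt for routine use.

Begin with the source of retention, measured as k = (tR − t0)/t0, where tR is the retention time and t0 the void time. Protonated nicotine has little affinity for C18, so acid alone leaves k below one. The chaotropic anion PF₆⁻ supplies most of the useful retention. The band's speed therefore depends on the counterion around it.

Now consider the injection. The void volume is roughly 1.5 mL, making 1 µL about 0.07%. Ordinary volume rules call that harmless, but they ignore the counterion supply. The plug contains strong solvent and no PF₆⁻. It also contains (1 g/L)/(162 g/mol), or about 6 mM, of a base that can accept two protons. Its potential charge is thus about twice what 5 mM salt would balance.

This suggests a local disturbance of the equilibrium, although the cause is unsettled and counterion-stabilized conformers have also been proposed. In practice, such injections can produce misshapen peaks that differ from run to run. The procedure follows from making the plug matter less.

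1. Increase the counterion supply to 20 mM in the aqueous component, keeping 0.1% formic acid throughout and 5% acetonitrile.
2. Remove the mismatch by diluting liquids and standards in mobile phase. These first two steps matter most.
3. Where low salt and methanol are both compulsory, shrink the plug to 0.5 µL.
4. Shorten long runs with heat or acetonitrile before sacrificing salt. Log k falls roughly linearly with organic fraction. You can fit k = a + b ln C for salt concentrations C of 5–40 mM, but this predicts position only.
5. Test shape by superimposing about six injections at the real solvent, volume and highest concentration, comparing shoulders, widths, tailing and areas.
6. If they disagree, compare your diluent with mobile phase at equal load, then change volume at fixed mass. Solvent effects follow the plug, whereas overload follows the mass.

The testing is necessary because support comes from one analyte on one column brand, with no established threshold between 5 and 20 mM.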